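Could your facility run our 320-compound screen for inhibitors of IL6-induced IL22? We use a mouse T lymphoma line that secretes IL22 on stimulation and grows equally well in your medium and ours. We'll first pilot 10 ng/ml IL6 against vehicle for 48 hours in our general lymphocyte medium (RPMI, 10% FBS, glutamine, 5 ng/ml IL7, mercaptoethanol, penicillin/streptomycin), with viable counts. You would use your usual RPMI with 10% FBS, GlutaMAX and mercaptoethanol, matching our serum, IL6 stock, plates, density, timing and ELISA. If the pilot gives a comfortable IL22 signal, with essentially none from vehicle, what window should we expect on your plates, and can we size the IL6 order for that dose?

With serum, IL6 stock, plates, density, timing and ELISA matched, I am left with the ingredients that differ between the media. GlutaMAX supplies glutamine more steadily and generates less ammonia, which is unlikely to transform a 48-hour response in cells that grow equally well either way. Penicillin and streptomycin should have little effect on cytokine induction at routine concentrations. Mercaptoethanol affects redox state, but both media contain it.

IL7 is harder to set aside. It is in your general medium to support lymphocyte survival, but it also activates JAK1, JAK3 and STAT5, and can engage PI3K. If this lymphoma carries the receptor, your pilot would measure IL6 acting on cells that are already receiving a second cytokine signal. IL22 expression often depends on inputs beyond STAT3, so IL7 could be enabling or amplifying the response. It could also restrain it, or do nothing.

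Would the planned controls tell me which? A silent vehicle well shows that IL7 alone is insufficient, but says nothing about whether IL6 alone is sufficient, because every stimulated well contains both. Equal growth and good viable counts show that the cells do not need IL7 to multiply, which leaves their requirements for IL22 secretion open. There is therefore a real risk that an excellent pilot would be followed by little or no window on our plates. I cannot estimate our window from it, or assume that 10 ng/ml is the dose to buy.

Since the pilot has not been run, the remedy is cheap. Please run it in our medium, using cells passaged without IL7 beforehand, and compare vehicle with IL6, each with and without 5 ng/ml IL7. If IL6 alone separates cleanly from vehicle relative to the well-to-well scatter, we will use that window and you can order for 10 ng/ml. If a usable signal requires IL7, we will add it throughout the screen and order both cytokines, recognizing that hits could act on either pathway. Hold the bulk IL6 order until that comparison is read.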